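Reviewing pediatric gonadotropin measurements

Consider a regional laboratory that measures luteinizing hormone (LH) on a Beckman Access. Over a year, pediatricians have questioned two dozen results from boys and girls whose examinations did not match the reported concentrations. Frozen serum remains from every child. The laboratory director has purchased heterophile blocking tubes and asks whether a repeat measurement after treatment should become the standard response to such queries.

Use a second platform as the standard response, and never accept a rise after blocking as a corrected Access result. Although blocking is meant to remove false signal, here it can add some. Expect a cluster of nearly unchanged values and an erratic upper tail, with a substantial minority reading 2 to 40 times their starting level. Roche Cobas results on those treated sera scarcely move. A simple repeat on Access can therefore replace a sound result with a badly wrong one.

Assess the tubes in seven steps.

1. Read the reagent description for anti-mouse antibodies, whose presence is the reason to test elsewhere first. The Access particles carry goat anti-mouse complexes, which probably interact with the blocker's mouse antibodies, though this mechanism is unconfirmed.
2. Obtain four results per child by testing serum with and without treatment on each platform. Add several controls known to be free of interference, because the artifact appears only sporadically.
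3. Display treated/untreated ratios on a log axis. Summarize the median, the extremes, and the shares at or above 2 and at or below 0.5. Perform a Wilcoxon signed-rank test, but do not take nonsignificance as proof of safety.
4. Determine the coefficient of variation from replicate measurements. Mark changes exceeding roughly 2.8 times that figure.
5. Use untreated pairs to establish normal platform bias, so that a routinely lower Beckman reading is not misread.
6. Judge each marked specimen against Cobas. An isolated Access increase implicates the tube, whereas a drop that reconciles the platforms suggests interference in the patient's serum.
7. Follow up every unexplained untreated discrepancy, since an unchanged or increased result cannot clear a specimen. The manufacturer may advise on blocking interference aimed at goat antibodies or alkaline phosphatase.

Published experience is narrow. The local ratios and controls are the best guide to frequency, and other blockers or assay designs need their own evaluation.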